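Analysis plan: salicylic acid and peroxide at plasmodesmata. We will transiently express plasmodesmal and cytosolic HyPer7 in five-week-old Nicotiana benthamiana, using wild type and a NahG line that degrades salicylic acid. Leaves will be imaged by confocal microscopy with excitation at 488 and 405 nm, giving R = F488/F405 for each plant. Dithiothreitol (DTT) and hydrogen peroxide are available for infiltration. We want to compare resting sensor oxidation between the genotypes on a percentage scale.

Before any DTT reading is accepted as a minimum, we will confirm that it lies below mock. Each genotype and compartment will receive 10 mM DTT or mock infiltration and be read at three minutes. Wherever DTT fails to lower R, it will be rejected, however stable the reading.

This comes first because DTT can oxidise HyPer7 in salicylic-acid-depleted leaves, even when resting ratios look normal. Scaling each genotype to its own DTT value could therefore make NahG appear falsely reduced. The likely cause is peroxide produced under reductive stress. That mechanism is inferred, and the evidence covers one species and one dose, so our mock comparison will decide.

The remaining steps are as follows.

1. We will co-express ascorbate peroxidase (APX) targeted to each sensor's compartment and verify it against a control without the enzyme in both genotypes. Rmin will come from the single treatment, APX or DTT, that reproducibly lowers R most.
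2. APX leaves will receive no DTT, since the combination can raise R.
3. Rmax will come from 10 mM peroxide in leaves without added APX, which suppresses the response. We will read at three minutes, before oxidation fades, and confirm saturation in each group with a 0.1–10 mM series.
4. If NahG has no valid minimum but its maximum resembles that of wild type, both genotypes will use wild-type endpoints, with sensor, leaf stage and imaging settings matched. The scale will be labelled wild-type-referenced. If the maxima differ, we will report ratios relative to wild-type mock.
5. We will calculate 100 × (R − Rmin)/(Rmax − Rmin) and present it as an operational index, which gives neither peroxide concentration nor a true oxidised fraction.

Mean resting ratios must fall between the endpoints. Any genotype difference absent from the raw ratios will prompt a review of the references.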